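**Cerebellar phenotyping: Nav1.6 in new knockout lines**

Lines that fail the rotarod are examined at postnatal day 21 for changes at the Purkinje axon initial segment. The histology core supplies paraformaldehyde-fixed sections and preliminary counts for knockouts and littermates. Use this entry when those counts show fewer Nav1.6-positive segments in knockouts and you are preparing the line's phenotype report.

1. **Record the deficit as unconfirmed.** Do not substitute "lower expression." Paraformaldehyde or a weak antibody can produce false negatives unevenly between genotypes, which blinding cannot correct. Improved staining may abolish the difference.
2. **Prepare new animals with glyoxal.** After PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), then postfix overnight. The aim is to keep epitopes accessible.
3. **Select the antibody on wild-type sections.** Require almost every segment to label, since a large shortfall at this age signals poor detection. Glyoxal cannot rescue every antibody.
4. **Co-stain for Kv1.2.** It marks the pinceau enclosing each segment, whereas ankyrin-G is hard to follow among granule cells. Verify pinceaux in both genotypes.
5. **Score by mouse.** Use 100 × Nav1.6-positive segments / Kv1.2-identified segments, so that the denominator is independent of Nav1.6.
6. **Trace disagreements by changing only the fixative.** Its effect has not been separated from the antibody's.
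7. **Measure sodium current before declaring normal function.** Current can decline while the positive fraction holds steady.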